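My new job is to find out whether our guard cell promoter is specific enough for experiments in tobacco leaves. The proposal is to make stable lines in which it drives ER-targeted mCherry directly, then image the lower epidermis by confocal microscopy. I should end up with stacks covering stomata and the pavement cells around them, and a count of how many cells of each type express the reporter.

Before I equate red with expressing, I should remember the Arabidopsis root. There, one estradiol-inducible ER-mCherry cassette gives adjacent cells a weak nuclear and cytoplasmic halo. Whether that carries over to leaves, tobacco or a direct promoter fusion is unsettled. I will check, because such a halo could make me reject a good promoter.

I will take thin sections through pavement cell nuclei, starting beside a stoma and working outward, with the exposure set for dim cells. Untransformed leaves at identical settings will tell me what to discard as background. A clear ER network or perinuclear ring counts as expression, even with some nuclear signal, though I must allow for protein inherited from a dividing precursor. Cells with only diffuse signal stay unassigned. This can reveal a halo, but cannot explain it or rule out very weak expression.

Since specificity is the whole question, I will also build ER-targeted CFP with this promoter and pick lines with clearly labeled guard cells. I will judge the promoter by which cells show definite ER signal.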